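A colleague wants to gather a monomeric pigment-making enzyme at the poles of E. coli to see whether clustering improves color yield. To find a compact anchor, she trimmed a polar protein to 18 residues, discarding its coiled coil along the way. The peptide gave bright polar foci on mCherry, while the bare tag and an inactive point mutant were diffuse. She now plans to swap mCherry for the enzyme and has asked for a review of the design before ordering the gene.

Most people would make the swap straight away, since the controls look perfect. However, mCherry appears to self-associate weakly in bacteria and may have taken over from the coiled coil. A monomeric enzyme would offer no such help. It could remain dispersed, and she might wrongly decide that clustering does nothing for yield. Her controls show that the peptide is necessary, but they would look the same if pairing were needed too.

She should first find out whether the anchor works on a monomer.

1. Fuse it to superfolder GFP with lysine or arginine at position 206. Check the plasmid, as the original has valine there.
2. Make two dimerizing counterparts, V206A and N149Y, with the same linker and tagged end. Agreement between them argues against an effect peculiar to one substitution.
3. Express each tag alone, and confirm that the full-length polar protein localizes with the monomeric tag.
4. Verify that the fusions are intact and similarly abundant, because weak association grows with concentration.
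5. Count about 100 fluorescent cells in each of three cultures, and divide those with foci by the total.

If the monomeric fusion localizes, her design is reasonable, although the peptide might self-associate. If only the dimerizing fusions localize and the free tags are diffuse, the anchor is sufficient when dimerized. She should then add a leucine zipper to the monomeric fusion and, if foci return, carry that zipper into the enzyme construct. If only mCherry works, the result is tag-dependent for unknown reasons, and the anchor is a poor basis for the design.

Enzyme activity needs its own assay, since correct location does not guarantee function. Direct evidence for this artifact comes from a single peptide, with dimerization inferred rather than measured, so her anchor may be fine. Showing that the enzyme fusion reaches the poles without any fluorescent protein, for example by immunostaining, would also remove the concern.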